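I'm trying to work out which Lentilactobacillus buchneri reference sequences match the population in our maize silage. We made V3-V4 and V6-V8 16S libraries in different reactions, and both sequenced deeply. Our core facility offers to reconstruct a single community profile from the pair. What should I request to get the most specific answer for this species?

Your counts come from two PCRs, each favoring different organisms. Joint reconstruction assumes even contributions, so it may explain surplus or erroneous reads with extra references. Despite helping on average, it blurs some species.

Request matching reconstructions of V3-V4, V6-V8 and the pair. For each, have the facility apportion every L. buchneri group's frequency equally among its members, convert these to within-species proportions p, and report ambiguity, exp(−Σ p ln p). Start from the least ambiguous list, treating it as unconfirmed until checked against both regions' reads and preferably an isolate's full-length sequence.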